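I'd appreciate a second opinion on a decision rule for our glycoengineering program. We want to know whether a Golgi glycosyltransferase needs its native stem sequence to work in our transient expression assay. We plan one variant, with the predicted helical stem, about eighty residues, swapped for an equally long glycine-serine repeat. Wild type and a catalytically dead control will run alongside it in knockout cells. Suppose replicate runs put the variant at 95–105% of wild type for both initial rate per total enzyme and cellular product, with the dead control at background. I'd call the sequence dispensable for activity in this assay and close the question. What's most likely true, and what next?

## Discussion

The swap is a substantial test. Eighty helical residues would span about 12 nm, whereas a glycine-serine chain of that length would typically span around 5 nm and fluctuate widely. The variant thus loses native side chains, rigidity and some average reach, so a strong requirement for any of them should have a good chance of showing.

The most serious risk is that transient expression supplies excess enzyme. With a tenfold surplus, a variant retaining a fifth of normal activity could still give normal cellular product because donor or acceptor supply sets the ceiling. However, the initial rate per total enzyme would then read near 20%, far outside 95 to 105%. A large misfolded fraction would lower that measurement too, unless faster catalysis happened to cancel it almost exactly, which is unlikely with an unchanged catalytic domain. The knockout background and inactive control exclude meaningful activity from other enzymes.

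Stems can also influence Golgi retention and proteolytic shedding, and overexpression might conceal changes in either. That would matter for a claim about endogenous expression or a stable production line. The proposed claim concerns only this assay, where normal product shows that enough active enzyme meets its substrate. One variant is also sufficient, since a loss of function would have had several explanations, but retained function after complete replacement directly shows that the sequence was not required.

Given those results, the stem most likely serves as a tether whose native sequence is unnecessary under these conditions, and confidence in that reading would be high. Record it as dispensable for activity in this transient assay when replaced by a linker of equal length, and close the question without further variants.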